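In at least one Pseudomonas aeruginosa strain, phzS mutants accumulate no substantial 5MPCA, the phenazine precursor of pyocyanin, in overnight LB supernatant. Neither does their parent. By contrast, E. coli constitutively expressing phzA-G, phzM and a late-frameshifted phzS gives filtrate that contains 5MPCA and kills at least one Klebsiella pneumoniae strain. Because PhzS converts 5MPCA to pyocyanin, a phzS mutant looks like the obvious source. Relying on it unchecked risks calling 5MPCA inactive when your supernatant contains almost none. Results differ between labs, so check your own system.

**Why does the mutant lack 5MPCA?**

Production might need a partly intact PhzS, or P. aeruginosa might convert 5MPCA by another route. Both ideas are unproven, and expression level or culture conditions could instead explain the contrast.

**How should I make it?**

By default, use the E. coli producer. Its phzS is frameshifted at nucleotide T998. Try that allele first, since omitting the gene is an unproven substitute. A workable recipe is to grow the producer overnight in LB at 30 °C under plasmid selection, then filter the culture. The antibiotic carries over, so use a resistant target or drop selection. Dropping it reportedly lowers yield, but the filtrate still inhibits.

The product is a crude mixture of unknown 5MPCA concentration that inhibits only at about half strength or more, even with dithiothreitol. Include empty-vector filtrate as a control and confirm that your target grows in it, because some clinical K. pneumoniae isolates do not.

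**Should I add dithiothreitol?**

Add it to 5 mM. Dithiothreitol increases activity against at least one K. pneumoniae strain, probably by converting 5MPCA to its reduced form, although the filtrate can kill without it. For another target, keep it only if it increases inhibition in producer filtrate and not in the control.

**Where does the filtrate work?**

With dithiothreitol, it inhibits clinical K. pneumoniae and some K. oxytoca and uropathogenic E. coli strains, with varying sensitivity. It neither inhibits nor kills K. pneumoniae anaerobically, so aerate your assays. Filtrate made without selection has little effect on at least one Enterococcus faecalis strain. Test other targets directly.

**Can I still use my phzS mutant?**

Check it before any activity assay. Grow the mutant and its parent in your assay medium, alongside the E. coli producer if you have it. Filter early and overnight samples, and look for 5MPCA by LC-MS at m/z 239.0815. Red colour is only a rough screen. If the mutant gives substantial 5MPCA, use it, with a phzM mutant to control for other secreted products. If it does not, use the E. coli producer once you have confirmed 5MPCA in its filtrate.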